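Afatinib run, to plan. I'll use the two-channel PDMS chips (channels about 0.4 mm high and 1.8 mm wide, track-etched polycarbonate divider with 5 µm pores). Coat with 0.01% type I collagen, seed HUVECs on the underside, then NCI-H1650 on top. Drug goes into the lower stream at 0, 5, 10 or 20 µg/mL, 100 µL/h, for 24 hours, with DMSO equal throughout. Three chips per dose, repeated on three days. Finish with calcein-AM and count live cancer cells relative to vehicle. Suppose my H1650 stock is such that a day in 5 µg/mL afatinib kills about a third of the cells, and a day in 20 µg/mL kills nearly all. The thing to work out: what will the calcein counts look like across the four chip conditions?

Afatinib reaches the H1650 cells by crossing the HUVECs and the porous divider. It is a small, membrane-permeant molecule and the cancer cells sit directly on that divider, so their exposure should approach the stream concentration early in the 24 hours.

PDMS absorbs lipophilic drugs, so could the walls take enough to flatten the response? Assuming a channel about 2 cm long, it holds roughly 15 µL and is refreshed about every nine minutes, or some 160 times over the run. The doses are also high, roughly 10 to 40 µM. The walls would have to keep stripping much of the drug on every brief pass, all day, which is unlikely. Early losses should only trim the exposure.

Live counts should therefore fall with dose, much as the stock's sensitivity predicts. With vehicle at 100%, expect roughly two-thirds at 5 µg/mL, an intermediate value at 10 µg/mL (perhaps 25 to 45%, as a rough interpolation), and very few calcein-positive cancer cells at 20 µg/mL.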